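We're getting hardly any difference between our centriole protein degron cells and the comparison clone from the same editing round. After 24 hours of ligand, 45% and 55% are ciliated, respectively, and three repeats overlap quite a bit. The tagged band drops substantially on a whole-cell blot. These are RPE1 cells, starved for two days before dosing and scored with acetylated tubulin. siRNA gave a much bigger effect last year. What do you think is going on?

My best bet is that you're removing the protein after its job is done. Most RPE1 cilia form within two days of starvation, so you're testing maintenance, whereas your siRNA presumably acted before assembly. In order of likelihood, I'd consider these causes:

1. The protein is only needed to build cilia or centrioles. Add ligand 6 to 24 hours before serum withdrawal and keep it on. If it acts in centriole duplication or maturation, you may need three or four days of dosing in cycling cells.

2. The centriolar pool survives. A whole-cell blot can mostly reflect soluble protein, while the incorporated fraction is protected. Measure the signal at basal bodies, with CEP164 or gamma-tubulin as a marker. If it persists, deplete across several divisions so that new centrioles form without it.

3. The comparison clone is also affected. Its 55% is lowish for starved RPE1, where 70 to 80% is common, and it could carry a tagged allele or an indel. Even one tagged allele could narrow your gap, since destroying subunits already built into a structure can weaken it despite the normal copy. That doesn't hold for every protein, so check this clone with and without ligand, and use vehicle-treated degron cells as your baseline. Sequence both alleles in both clones and blot with an antibody against the protein itself, which can also reveal untagged protein in your degron line.

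4. The siRNA effect was off-target. This moves up the list if early, thorough depletion does nothing.

I'd run parental cells and both clones with vehicle, ligand from three days before starvation, ligand from six hours before, and your current schedule. Match confluence at serum withdrawal, fix everything 72 hours later, and score about 200 cells per condition blind. Add ARL13B and measure length too, since acetylated tubulin counts can mislead and percentages miss shortening.

If both pretreatments work, the protein is probably needed for cilium assembly. If only the long one works, your basal body staining should separate a protected pool from a role in building centrioles. Count centrioles there too, since losing them also reduces ciliation.

Should cilia form normally with no detectable centriolar protein, try an siRNA-resistant rescue or an acute CRISPR knockout before making more clones.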